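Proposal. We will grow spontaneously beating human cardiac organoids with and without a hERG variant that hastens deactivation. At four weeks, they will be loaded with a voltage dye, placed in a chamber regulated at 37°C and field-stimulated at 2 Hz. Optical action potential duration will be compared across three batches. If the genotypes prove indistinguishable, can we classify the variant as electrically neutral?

Review. Temperature drift is the familiar worry with duration measurements, but the regulated chamber deals with it.

More important is that both groups are measured only under an imposed condition. Whatever is applied to make a living process measurable can also shift it and narrow a real contrast. Bafilomycin, added to measure cellular recycling, raises an initiation signal in control cells, probably through oxidants, and so can understate their response to starvation.

The imposed condition here is rhythm. In hiPSC-cardiomyocyte clusters, pacing can mask duration differences, probably because beats are triggered before late-diastolic voltages diverge. If organoids behave similarly, an active variant could be labelled neutral.

Please test this by recording 1–2 minutes before stimulation and making spontaneous duration a prespecified endpoint, checked against cycle length. The dye won't give absolute voltage, so impale a subset for take-off potential and upstroke velocity. Move the paced comparison to 1 Hz or below where intrinsic beating allows, and report capture by genotype, since 2 Hz may exclude organoids with long action potentials.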